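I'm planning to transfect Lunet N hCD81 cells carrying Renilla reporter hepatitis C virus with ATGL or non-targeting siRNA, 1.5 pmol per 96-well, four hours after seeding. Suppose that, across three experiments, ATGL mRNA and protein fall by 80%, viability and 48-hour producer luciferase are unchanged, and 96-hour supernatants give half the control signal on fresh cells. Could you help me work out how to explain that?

I'll start by separating the two readouts. Producer luciferase reports viral translation and RNA replication, while the signal in fresh cells also requires particles to be assembled, released and infectious. With the first steady and the second halved, I am drawn to a late step.

Could the siRNA be silencing something else? Your dose is roughly 15 nM in 100 µl, which is ordinary, though seed-mediated effects can occur there and a non-targeting control cannot exclude them. An unintended target would have to halve infectious output while sparing replication and viability. That is possible, but ATGL is strongly depleted and has a direct connection to the affected step, so I think it the likelier cause.

I also notice that replication is measured at 48 hours and output at 96. A late fall in replication or cell number could contribute, but it would need to approach twofold to explain everything. With healthy cells and no hint of a change at 48 hours, I doubt that. These cells can support reinfection, so a late dip in producer signal could itself follow from reduced spread.

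Finally, siRNA carried over in the supernatant might affect the recipients. Little active complex should remain after four days, and ATGL depletion did not reduce replication even in directly transfected cells, so I set that aside.

My reading is that ATGL supports production of infectious virus, most likely at assembly or release. It hydrolyses triglyceride in lipid droplets, and losing it plausibly restricts the lipid available for making the lipoprotein-like particles. Residual enzyme and other lipases could explain why half the output remains. I would confirm this by rescue with siRNA-resistant wild-type ATGL alongside a catalytically dead version, reading producer luciferase at 96 hours too. Intracellular and extracellular infectivity, together with released viral RNA, would then distinguish assembly, release and infectivity per particle.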